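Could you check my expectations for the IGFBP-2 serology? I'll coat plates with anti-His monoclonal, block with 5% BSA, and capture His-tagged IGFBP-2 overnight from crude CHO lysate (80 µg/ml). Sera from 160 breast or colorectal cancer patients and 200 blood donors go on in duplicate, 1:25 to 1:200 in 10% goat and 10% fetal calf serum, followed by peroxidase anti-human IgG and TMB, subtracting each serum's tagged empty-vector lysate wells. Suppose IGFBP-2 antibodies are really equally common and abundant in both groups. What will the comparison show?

Let's draw the two wells for one serum. Both contain mouse capture antibody, BSA and whatever hamster protein survives washing, while only one contains IGFBP-2. Patients might react more with hamster proteins or mouse IgG, but that binding appears in both wells and largely subtracts out. The animal sera in the diluent also absorb much of the broad anti-animal reactivity.

What about the tag? A short tagged peptide from the empty vector may be poorly expressed, so our blank might not match it perfectly. However, the tag on captured IGFBP-2 is largely occupied by the monoclonal. To distort the comparison, antibodies to exposed tag, or to a contaminant travelling with IGFBP-2, would need to be both appreciable and unevenly distributed between groups. We have little reason to expect that.

We should also consider circulating IGFBP-2, which can be raised in cancer and could compete for antibody. At roughly a few hundred nanograms per millilitre, it falls to around half a nanomolar or less at 1:25, and eightfold lower at 1:200. That might mask a few scarce, very high-affinity antibodies, but is unlikely to shift the whole group against a capture surface that favours bivalent binding. Any competition from animal IGFBP-2 in the diluent applies equally to both groups.

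So we expect similar background-subtracted signals, titres and positive fractions in patients and donors, with differences within sampling variation. Raw absorbances may differ, but the corrected comparison should show no real group difference.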